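Falling photosynthetic efficiency in a chilled, brightly lit plant is easily read as cold damage. Yet the intense flashes used to measure it may contribute when given more often than hourly. The evidence is thin, but each flash possibly overloads the leaf while cold slows its repair.

A scarcity of connections in a rat hippocampal slice is just as easily read as sparse wiring. Recording pipettes can, however, find far fewer connections than optical methods, possibly because they spill nucleotides that quiet synapses as they approach. These cases share a pattern: gaining access to a process may disturb it before the value is recorded.

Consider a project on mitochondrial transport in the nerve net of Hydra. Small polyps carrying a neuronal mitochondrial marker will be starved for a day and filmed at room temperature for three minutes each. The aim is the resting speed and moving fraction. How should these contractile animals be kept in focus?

Access again requires an intervention on every subject, which leaves no untouched group to expose its effects. A chemical relaxant would reach the neurons much as flashes reach the leaf or pipette fluid reaches the synapse. Any resulting change in traffic would be entered as the resting state.

It is unsafe even to assume that a stilling drug would reduce movement. In C. elegans touch neurons, 3 mM levamisole roughly doubles the moving fraction relative to drug-free membrane restraint, even in the same device, whereas anterograde speed falls by about a quarter. The mechanism is unknown, so for Hydra this justifies a check but supplies no correction factor.

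Begin with a shallow chamber and no drug. Calibrate any relaxant by comparing matched polyps under chamber alone, relaxant alone and both, keeping confinement, movie length and movement threshold fixed. Assess fraction and speed separately. Where methods disagree, a combined group resembling relaxant alone implicates the drug, and one resembling chamber alone implicates the mounting. If a relaxant proves indispensable, match dose and exposure throughout and label the values as treated.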